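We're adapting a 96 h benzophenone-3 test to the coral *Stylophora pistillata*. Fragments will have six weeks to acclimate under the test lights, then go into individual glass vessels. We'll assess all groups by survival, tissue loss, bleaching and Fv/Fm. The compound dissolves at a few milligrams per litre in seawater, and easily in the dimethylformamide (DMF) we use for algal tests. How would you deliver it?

Light shock often spoils a new coral test, but six weeks under the same lamps should prevent it. What I'd examine is how you would know that a delivery method was harmless. An indicator that depends on further events stays silent when those events don't follow. Rats recovering from spinal injury can score zero on a rotating rod despite being able to walk, because the score also depends on their choosing to try.

For you, solvent stress would register only if it went on to affect tissue or symbionts, so your control could give false reassurance. In *Montipora digitata*, DMF can cause ejection of the digestive mesenterial filaments below the usual 100 µL/L ceiling, while your endpoints show no effect at fifteen times that. The cause is unknown, and for *Stylophora* this is only a suspicion.

You can sidestep it by stirring excess compound in seawater for at least 48 h at test temperature. After an hour's settling, draw the central 80% with a glass pipette, dilute, and measure the actual concentrations. If you need DMF, first compare seawater with 6 and 100 µL/L for 96 h, scoring ejection and deep polyp retraction under a stereomicroscope. More of either with solvent would mean that your species reacts too, and that the dose must come down.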